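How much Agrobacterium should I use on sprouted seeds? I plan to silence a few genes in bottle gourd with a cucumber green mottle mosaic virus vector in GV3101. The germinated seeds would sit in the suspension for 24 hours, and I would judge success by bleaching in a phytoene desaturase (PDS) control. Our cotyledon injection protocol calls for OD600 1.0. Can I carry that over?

Best answer: Dilute to OD600 0.4. The injection density silences far fewer seedlings in this soak. You can expect roughly nine in ten PDS plants to bleach at 0.4, but only around a quarter at 1.0. Stress or defence responses might explain the drop, as might oxygen depletion around the seeds, but those are guesses.

Make the suspension in 10 mM MgCl2, 10 mM MES and 100 µM acetosyringone. Lay seeds with 1–4 cm radicles in a 9 cm dish and pour in about 40 ml, so that the radicles stay partly exposed. After 24 hours in darkness at 20–23°C, blot and sow them.

The best density is unknown for other species, vectors or soak times. If you change any of those, first soak about 30 seeds each at 0.2, 0.4 and 1.0 with the PDS construct, alongside an empty-vector control, and compare bleached plants per seed treated three weeks after sowing. For the setup you describe, go straight to 0.4.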